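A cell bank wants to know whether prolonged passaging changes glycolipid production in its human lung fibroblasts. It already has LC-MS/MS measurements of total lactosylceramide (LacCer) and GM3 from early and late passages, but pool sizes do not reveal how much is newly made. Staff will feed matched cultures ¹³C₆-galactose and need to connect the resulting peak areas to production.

Before much turnover occurs, labeled product is approximately L = v × t × f, where v is synthesis rate, t is time and f is the probability that a new molecule carries label.

Dilution reasoning says that removing glucose raises f, but assumes that v holds steady. Fibroblasts use galactose poorly as fuel, so v may fall further than f rises. This untested explanation fits the much weaker labeling reported with low or absent glucose. Therefore, label unstarved cells in 25 mM glucose DMEM with 2.5 mM tracer.

Next, let a and b be the enrichments of UDP-galactose and UDP-glucose. Assuming independent incorporation, new LacCer and GM3 follow these probabilities:

P(M+6) = a(1 − b) + b(1 − a)

P(M+12) = ab

Epimerization labels UDP-glucose too, so expect M+12 to exceed two thirds of labeled product. Calculate L from both peaks, at +6.02 and +12.04 for singly charged ions, and compare passages at equal times. With enrichment unmeasured, L indicates relative incorporation.

Support for the medium effect is only qualitative. Test it over 24 hours at 0, 5 and 25 mM glucose with fixed tracer, examining labeled fraction and L per milligram of protein.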